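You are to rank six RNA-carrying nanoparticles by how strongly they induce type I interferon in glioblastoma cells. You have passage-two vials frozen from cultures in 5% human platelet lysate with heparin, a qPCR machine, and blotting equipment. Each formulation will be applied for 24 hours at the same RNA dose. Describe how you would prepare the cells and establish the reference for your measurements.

The cells come with a history of exposure to a complex extract. If a sample's source has supplied the input under study, its "untreated" state is partly treated, and further additions look feeble. Thus human UDP-glucose dehydrogenase picks up an inhibitor mimic from the bacteria that make it, and must be stripped before its uninhibited behaviour can be measured. Here the prior input comes from the lysate. Fold inductions would probably be compressed, and weaker formulations could be scored as inert.

Platelet lysate can itself raise phospho-IRF3, IFN-β and MxA in glioblastoma cells, and signalling continues at 2.5%. I would therefore thaw into the familiar medium, then split into lysate and 10% fetal bovine serum at the first passage. After two or three passages, a provisional interval, I would compare unstimulated phospho-STAT1, IFN-β and MxA in three independent cultures, including serum plus heparin. All values would be referred to serum alone. Given a low, stable baseline and clear responses to interferon and transfected poly(I:C), I would bank the adapted cells and test all six formulations against vehicle in one serum lot.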